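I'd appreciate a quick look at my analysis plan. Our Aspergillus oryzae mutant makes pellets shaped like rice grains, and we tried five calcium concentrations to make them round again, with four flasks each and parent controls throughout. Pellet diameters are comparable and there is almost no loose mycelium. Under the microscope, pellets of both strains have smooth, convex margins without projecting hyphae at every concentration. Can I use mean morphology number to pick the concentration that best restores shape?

The margins are smooth and convex at every concentration, and that settles the matter in favour of your plan. Morphology number becomes unreliable when partial recovery sends out tufts of normal hyphae from an otherwise stunted surface. The spaces between tufts reduce solidity, and because the score approximates (solidity/aspect ratio)^1.5, that loss can erase the credit for becoming rounder. You have already looked at the edges, and there are no tufts. Solidity should sit close to one throughout, leaving the score to follow elongation, which is the defect you care about.

Go ahead and compute 2√A × S/(√π × D × AR) for each pellet, where A is area, S is solidity, D is maximum diameter and AR is aspect ratio. Reduce each flask to one mean. At each calcium level, estimate the difference between mutant and parent, with an interval based on the four flasks per strain. Choose the level whose difference is nearest zero, and mention any neighbouring level that performs indistinguishably. Your similar diameters and scarce loose mycelium give no reason to extend the analysis.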